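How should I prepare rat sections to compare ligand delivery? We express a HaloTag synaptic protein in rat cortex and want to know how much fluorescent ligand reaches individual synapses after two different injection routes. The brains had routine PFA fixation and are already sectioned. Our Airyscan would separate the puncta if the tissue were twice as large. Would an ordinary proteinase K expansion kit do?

Digestion could wash out bound ligand, which would look like poor delivery. Leave the tissue unsoftened, avoiding hot SDS too. After an hour in 0.033 mg/ml acryloyl-X, cast a gel of 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide. Soak it in pure water three times, an hour each. Expect roughly double the original size, with no need for PBS to restrain swelling. This recipe comes from mouse work and other labs' outcomes are mixed, so test one rat section for tearing, expansion factor and integrated signal.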